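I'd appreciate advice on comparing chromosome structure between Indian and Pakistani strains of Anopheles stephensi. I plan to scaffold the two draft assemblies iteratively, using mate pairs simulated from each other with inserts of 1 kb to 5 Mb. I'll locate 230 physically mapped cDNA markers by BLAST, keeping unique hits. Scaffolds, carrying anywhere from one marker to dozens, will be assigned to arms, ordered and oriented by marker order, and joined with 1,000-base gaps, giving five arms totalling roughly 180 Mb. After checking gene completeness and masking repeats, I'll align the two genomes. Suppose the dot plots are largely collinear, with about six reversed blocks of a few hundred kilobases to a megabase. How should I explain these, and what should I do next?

A single marker tells you where a scaffold belongs, but orienting it takes at least two markers at distinguishable map positions. Your 230 markers over 180 Mb average roughly one per 0.8 Mb, so scaffolds of a few hundred kilobases to a megabase will often carry only one. Their direction is then arbitrary, and each has about an even chance of going in backwards. Wherever the two assemblies make different choices, the dot plot will show a reversed block of just the size you describe. Gene completeness and repeat masking cannot detect this.

The reciprocal scaffolding also makes the assemblies dependent on each other. Simulated mate pairs copy one strain's arrangement into the other, so they can conceal real differences, and some of the collinearity is built in.

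Overlay the scaffold boundaries and markers on each reversed block. A block that ends at your 1,000-base joins and has one marker, or several unresolved ones, is probably a flipped scaffold. A block with both breakpoints inside original contigs is a better candidate, particularly if each strain's real reads support its own junctions. Test those with long reads, breakpoint PCR or two-colour FISH, and realign the original drafts as well.

For now, treat the six blocks as likely orientation errors, mark the affected scaffolds as unoriented, and report an inversion between strains only where independent evidence confirms it.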